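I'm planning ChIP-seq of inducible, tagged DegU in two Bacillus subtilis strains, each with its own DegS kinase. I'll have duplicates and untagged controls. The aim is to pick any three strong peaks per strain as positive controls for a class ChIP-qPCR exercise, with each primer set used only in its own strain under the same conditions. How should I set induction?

Spurious peaks at highly transcribed genes are the familiar hazard, but your untagged controls will expose them. You also have a regulator whose active share can vary independently of its amount. Phosphorylation differences can hide sites in either strain, although evidence across labs is mixed, and anyone comparing target lists should check with two doses and phosphorylation measurements.

To mislead, though, a hidden site has to be read as an absent one. You need only sites that show up, in the very strain and conditions where they'll be used.

Pick a single dose per strain that gives clean enrichment, choose three strong, reproducible peaks absent from the control, and keep that dose for the class.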